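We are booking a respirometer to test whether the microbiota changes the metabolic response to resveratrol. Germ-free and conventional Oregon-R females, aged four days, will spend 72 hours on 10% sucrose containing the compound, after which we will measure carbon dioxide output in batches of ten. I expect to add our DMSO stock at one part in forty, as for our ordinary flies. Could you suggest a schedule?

Put a solvent survival test ahead of your booking, and change the dilution to one part in four hundred for both groups. One in forty gives 2.5% DMSO. Conventional Oregon-R adults of this age withstand that on sucrose, but germ-free ones suffer significant mortality without any drug. You would be comparing healthy flies with the survivors of a harmful exposure, and subtracting a vehicle reading cannot undo that selection.

In the first week, set up three vials each of 0%, 0.25% and 2.5% DMSO for each kind of fly, making 18 vials. Use your sucrose diet and score deaths through 72 hours. Both kinds should do well without solvent. Accept 0.25% if it matches that survival in both, and otherwise test a lower shared level.

In the second week, prepare the exposures. For 0.25%, use 50 µL of 400× resveratrol stock per 20 mL. Give each microbial condition vehicle and solvent-free batches, and express its carbon dioxide response relative to its own vehicle batches.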